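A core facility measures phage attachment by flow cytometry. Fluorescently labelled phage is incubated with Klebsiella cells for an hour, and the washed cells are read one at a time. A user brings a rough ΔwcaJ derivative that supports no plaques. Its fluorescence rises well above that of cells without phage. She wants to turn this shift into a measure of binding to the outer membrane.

Most people would subtract autofluorescence and call the remainder outer membrane binding. To see why that falls short, consider where the light comes from.

Corrected mean fluorescence is S(t) = F(with phage) − F(without phage). With brightness b per particle, S(t) = b × [p(t) + m(t)], where p counts phage held by leftover polysaccharide and m counts phage held elsewhere. The detector cannot distinguish them.

Subtraction therefore isolates m only if p is zero, which roughness does not establish. Even ΔwcaJ cells can retain large polymer and collect most added phage over an hour, while other rough mutants collect almost none. We need strains that differ in p, and independent evidence of that difference.

1. Assemble the parent and at least two distinct capsule mutants, plus a spontaneous rough, resistant isolate if possible. Mutant choice can outweigh any gating adjustment.
2. Treat about 10⁹ CFU of each with hot phenol and water. Eliminate protein and nucleic acid, precipitate in ethanol, pellet lipopolysaccharide (LPS) by ultracentrifugation, and dialyse the supernatant.
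3. Resolve polymer sizes on 12% SDS-PAGE with alcian blue, since total yield can conceal changes. Visualise LPS separately with silver.
4. Measure S at 10 and 60 minutes with matched cell and phage concentrations, ending productive infections before lysis. Anchor the signal to percent adsorbed, 100 × (1 − supernatant titre / time-matched cell-free titre).
5. Note hazy spots separately from true plaques, as haze need not mean infection.

If S grows only in mutants with large polymer, p probably dominates. A dark mutant retaining LPS and candidate proteins suggests that m is small. A bright mutant without detectable polymer supports m, which double mutants can test.

The link between polymer and binding rests on limited correlations, with inconsistent results across laboratories. Check yours through complementation, expression of neighbouring genes, and identification of the stained material with a specific depolymerase or capsule antiserum.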